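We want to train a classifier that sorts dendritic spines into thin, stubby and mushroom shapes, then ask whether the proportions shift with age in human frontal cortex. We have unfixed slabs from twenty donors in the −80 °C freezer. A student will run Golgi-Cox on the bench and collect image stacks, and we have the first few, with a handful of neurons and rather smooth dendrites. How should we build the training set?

Change the staining before you annotate anything. Those smooth dendrites may reflect decay, since unfixed brain breaks itself down after thawing in warm solution. Bench incubation could hide roughly three quarters of the neurons you might have seen, along with many spines. Your classifier would learn from the remnants, and differences in decay could pass for ageing.

1. Trim barely thawed tissue to 3 mm and drop it into chilled Golgi-Cox solution.
2. Hold the sealed jars in ice water, in darkness, for 30 days. Renew the solution, always cold, on days 1, 8, 15, 22 and 28.
3. Give the slabs three days in 30% sucrose, then cut 100 µm cryosections.
4. Annotate proximal dendrites at matched depths, since cold can leave distal ones unfilled. Exclude stained vessels.
5. Split training and test data by donor, and relate each donor's shape proportions to age.

Cortex does stain cold, but the gain is known mainly from limited work on cerebellum. First compare neuron and spine counts in adjacent cold and bench pieces from one donor.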